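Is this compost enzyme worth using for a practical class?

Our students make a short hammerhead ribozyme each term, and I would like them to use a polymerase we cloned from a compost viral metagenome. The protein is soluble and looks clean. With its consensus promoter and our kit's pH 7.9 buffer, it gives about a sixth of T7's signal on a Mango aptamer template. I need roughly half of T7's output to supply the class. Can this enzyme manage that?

Best answer: It might, and the first thing to try is pH 6.5. Your number describes its performance in kit buffer. Certain phage polymerases make about two to six times more in mild acid, which could close your gap. There are too few known examples to promise that yours will.

Prepare the reaction from scratch, using 40 mM MES for 6.0 and 6.5 and HEPES for 7.0, 7.5 and 8.0. Set each pH at incubation temperature with nucleotides and magnesium present, and run T7 in parallel. Keep the half steps, since the peak can be so narrow that 7.0 still looks hopeless. If output stays low, continue to 9 with a suitable buffer. Comparing MES and HEPES at 6.8 will expose any effect of the buffer compound.

Bring all samples into the same neutral dye solution so that Mango's brightness is comparable. Your ratio is the compost enzyme's best background-corrected reading over T7's best. Finally, make the ribozyme with both and compare purified mass times the fraction of correctly sized RNA, allowing for any self-cleavage.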